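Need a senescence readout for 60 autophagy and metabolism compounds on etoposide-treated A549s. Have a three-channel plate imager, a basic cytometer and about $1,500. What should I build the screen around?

I'd build it around imaging nuclei, EdU and p21 in 96-well plates. Avoid SA-β-gal, including C12FDG, as the primary readout or a required marker, because autophagy and metabolism compounds can change lysosomal mass or pH regardless of senescence. Washout may not fix this: a day of bafilomycin A1 can suppress staining for a week in cells that otherwise still look senescent, giving a false hit. Other lysosomal inhibitors might do the same. Skip p16 too, since it is deleted in A549s.

Use DAPI for cell count, nuclear area and DNA content, a green azide for EdU, and a red or far-red secondary for p21. Score the fraction of cells that are EdU negative and p21 high with enlarged nuclei, always alongside absolute counts. Allow roughly $350 for EdU and separately bought click reagents, $550 for antibodies and $250 for plates, leaving $350 for follow-up. CellProfiler handles the analysis for free.

Start with about 2,000 cells per well and pilot 2, 5 and 10 µM etoposide for 48 hours, followed by four or five drug-free days. Choose the lowest dose giving lasting arrest with little death. To find compounds that kill or alter established senescent cells, add them at that point for 72 hours. To find ones that prevent senescence, add them with the etoposide and through recovery. Give 10 µM EdU for the final 24 hours, fix in 4% formaldehyde, and do the click reaction before the antibodies.

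Two concentrations in duplicate will fill about five plates, with controls and with the outer wells holding PBS. Run a matching set without etoposide, seeded later and stained only with DAPI, to expose general toxicity. Include DMSO on every plate, plus about 1 µM navitoclax as a senolytic control, and check that your controls separate cleanly before committing the library.

Retest hits with a dose response and 10 to 14 days of regrowth after washout, since compounds such as mTOR inhibitors can shrink cells and lower p21 without restoring division. If you add SA-β-gal here and it alone drops, suspect interference with the stain. If you mainly care about the secretory phenotype, spend the reserve on an IL-6 or IL-8 ELISA, so freeze supernatants before fixing. Keep the cytometer for confirming death in a few hits.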